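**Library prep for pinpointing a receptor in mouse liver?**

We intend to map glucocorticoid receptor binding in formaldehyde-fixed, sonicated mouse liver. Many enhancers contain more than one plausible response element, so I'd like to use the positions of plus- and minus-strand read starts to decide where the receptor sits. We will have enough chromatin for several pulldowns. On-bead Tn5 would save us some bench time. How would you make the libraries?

**Best answer**

ChIP reads begin at the ends of recovered fragments. Sonication breaks DNA on either side of the bound protein, so with ligated adapters, forward 5′ ends collect to its left and reverse ends to its right. Tn5 makes new cuts, and in sonicated yeast ChIP it leaves many ends on the wrong side. That is known mainly from Ume6. Whether it happens in liver is unsettled, so check before adopting the shortcut.

Shear to 100–500 bp and split duplicate ChIPs between ligation and tagmentation, matching size selection and depth. Plot both strands around strong, isolated motifs in 200 bp and 2 kb windows. After subtracting background, divide forward ends on the right plus reverse ends on the left by all ends.

If that fraction is consistently higher with Tn5, ligate. If both are similarly low, keep Tn5 for locating sites. If both are high, examine background, clustered sites and read handling. This test neither explains mixing nor excludes sequence bias.

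If you skip the comparison, ligate, and for nearly adjacent elements use ChIP-exo 5.0.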